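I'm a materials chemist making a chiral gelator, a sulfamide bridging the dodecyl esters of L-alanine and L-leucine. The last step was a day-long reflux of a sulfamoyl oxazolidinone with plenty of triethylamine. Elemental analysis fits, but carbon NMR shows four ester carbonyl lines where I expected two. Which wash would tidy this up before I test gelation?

Washing won't help if those are diastereomers, which refluxing base can generate and elemental analysis cannot distinguish. This is little documented for your esters, so spike with the D-leucine version and integrate resolved NH signals.

If confirmed, change routes. Heat the alanine ester hydrochloride with sulfuryl chloride in acetonitrile, base-free, and isolate the crude sulfamoyl chloride. Mix that with your leucine salt in ice-cold dichloromethane, with triethylamine going in last, and give it just 30 minutes at ambient temperature. Your stereocentres then never meet hot base. Recheck the ratio before making gels.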